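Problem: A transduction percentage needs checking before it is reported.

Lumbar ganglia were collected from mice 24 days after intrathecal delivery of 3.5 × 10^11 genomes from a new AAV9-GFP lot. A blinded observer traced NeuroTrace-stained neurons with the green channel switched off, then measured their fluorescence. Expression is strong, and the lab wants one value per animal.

Possible fault: Tracing this way assumes that transduced neurons still stain. Some of the brightest may not, which lowers the percentage. Others may have died and been replaced by satellite cells, which the percentage cannot reveal.

Check: Switch GFP back on beneath the tracings, using unsaturated images. Mark untraced cells of neuronal size and shape with an identifiable nucleus. List uncertain profiles and knots of small nuclei separately, counting neither as neurons.

Remedy: Apply the same cutoff, taken from identically processed untransduced ganglia, to every cell. With N original tracings, P positives among them and A newly marked positives, give 100 × (P + A)/(N + A) beside 100 × P/N. The correction has not been validated, and the gap may be slight.

Assess injury: Have adjacent hematoxylin and eosin sections graded blind for increased mononuclear cells and nodules replacing neurons. When these are present, label the value "percentage of surviving neurons." Healthy tissue with almost no additions supports the original count, but repeat the check after changing lot, dose, transgene or timing.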